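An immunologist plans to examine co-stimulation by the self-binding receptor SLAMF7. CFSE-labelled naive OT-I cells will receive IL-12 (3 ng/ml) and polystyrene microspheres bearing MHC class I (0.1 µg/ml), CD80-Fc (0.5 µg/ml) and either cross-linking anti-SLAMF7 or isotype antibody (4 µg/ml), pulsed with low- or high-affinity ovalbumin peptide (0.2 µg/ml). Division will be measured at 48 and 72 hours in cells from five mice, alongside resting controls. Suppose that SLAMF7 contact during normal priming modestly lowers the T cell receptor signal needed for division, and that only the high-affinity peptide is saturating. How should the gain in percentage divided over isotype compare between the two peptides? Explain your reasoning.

I start with what percentage divided measures, which is mainly whether cells have crossed the threshold for entering division. A saturating peptide already takes nearly every responsive cell across it. A subsaturating peptide leaves some just below it, and those are the cells that a modest reduction in threshold can recruit.

Bead co-stimulation was developed around receptors such as CD28, which are present on naive cells and signal when clustered by antibody. I therefore wonder whether cross-linking SLAMF7 could produce an effect that natural self-binding does not. An antibody can certainly bind more tightly and for longer. Here, though, the natural effect is given, and a cross-linking antibody on the same surface as peptide-MHC is a reasonable substitute for SLAMF7 on a presenting cell. Even exaggerated signalling could not add many dividing cells to a saturated response. It would change the size of the low-affinity gain while preserving the ranking.

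The method also assumes that the control cells lack the ligand. SLAMF7 binds itself, so T cells clustering around isotype beads could supply it to one another. To erase the difference, those contacts would have to saturate the pathway while cells were committing to division. SLAMF7 is low on naive CD8 cells and rises with activation, and weakly stimulated cells cluster less, whereas the antibody is densely available as soon as the receptor appears. I would expect some narrowing of the gain at most.

I therefore expect a larger gain over isotype with the low-affinity peptide, probably modest in absolute terms, and little or none with the high-affinity peptide. The difference should be clearest while the low-affinity control is only partly divided, which may be at 48 hours, or at 72 if its response is slow. A flat high-affinity result would reflect the ceiling on percentage divided and would not mean that SLAMF7 had failed to signal.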